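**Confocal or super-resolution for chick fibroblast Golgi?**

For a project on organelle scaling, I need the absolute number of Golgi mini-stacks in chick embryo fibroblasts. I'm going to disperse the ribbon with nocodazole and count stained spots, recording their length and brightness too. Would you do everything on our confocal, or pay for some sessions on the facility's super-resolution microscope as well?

The word "absolute" is what matters, because a confocal counts spots and you need stacks. In cultured endothelial cells, nocodazole can leave two mini-stacks together in one spot, making the count too low and the signal per stack too high. For chick fibroblasts this is a possibility to test. Reports differ between labs, and there is no established fraction to correct by.

Begin with an unbinned confocal plot of length against integrated brightness, judging blur from beads. Spots with about double of both are candidate pairs. Use super-resolution on a subset to tell pairs from large singles.

One tight population of verified singles means your counts are fine. If you verify pairs, try summing max(1, round(L/l)) over each cell, where L is spot length and l is single-stack length calibrated in your fibroblasts. Its accuracy is uncertain, so test other thresholds and values of l. With a continuous spread, count resolved stacks instead.

Book the sessions, and call your numbers "spots per cell" until you have those images.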